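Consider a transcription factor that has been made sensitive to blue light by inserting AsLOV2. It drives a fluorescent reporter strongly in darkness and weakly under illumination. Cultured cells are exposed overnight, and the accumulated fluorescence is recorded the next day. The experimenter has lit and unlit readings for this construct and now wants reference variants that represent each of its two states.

**Question 1. Which variant should represent darkness, and why?**

Start with Q513L, numbered as in full-length phototropin. Convention favors removing Cys450, which forms the flavin adduct, but C450V can still respond about twentyfold overnight in a switch whose full response exceeds a hundredfold. Its dark activity may also fall. One plausible, unproven explanation is that flavin photoreduction signals without the cysteine, whereas Q513L interrupts the glutamine relay to the Jα helix. C450A removes the same chemistry as C450V and cannot be assumed to do better. Cysteine mutants may suffice in brief assays.

**Question 2. How is the candidate validated?**

First, grow cells expressing the candidate, the parent or the factor without AsLOV2, and include plain cells. Second, split each between darkness and the exact light intensity and duration planned. Third, read the cellular reporter across the parent's full detection range. Binding assays cannot substitute, since a small affinity change can accompany a huge expression change. Fourth, use the plain cells as background in (dark − background)/(light − background).

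Accept the candidate only when this ratio is close to one and its absolute signal resembles the parent's dark signal, because an inactive protein also ignores light. A response in the candidate that is absent from the insert-free factor suggests leftover switching rather than phototoxicity. These checks matter because the recommendation comes from a single construct in HEK293T cells, findings elsewhere are mixed, and Q513L may not lock every fusion.

**Question 3. What should represent the illuminated state?**

I532E/A536E loosens the Jα helix but imitates that state only partly. Plan for it to switch tenfold or more in the parent's direction, and measure it under both conditions. For measurements made minutes after illumination, use pre-illuminated V416L, which needs over an hour to recover. Confirm beforehand that it reaches the lit-state output in cells.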